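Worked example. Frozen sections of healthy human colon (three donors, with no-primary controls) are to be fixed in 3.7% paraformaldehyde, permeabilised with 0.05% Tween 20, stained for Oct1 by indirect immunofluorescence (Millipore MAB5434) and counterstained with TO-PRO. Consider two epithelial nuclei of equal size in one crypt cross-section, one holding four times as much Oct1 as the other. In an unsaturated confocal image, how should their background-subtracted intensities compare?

I start with the fact that the nuclei are the same size, so four times the Oct1 means four times the concentration. Indirect immunofluorescence adds several fluorophores per bound primary, but that factor should be similar in both nuclei and cancel in the ratio. Sharing a crypt cross-section also gives them nearly identical fixation, staining and imaging conditions.

Could the antibody also be seeing Oct2, Oct4 or Oct6? They share a related POU domain with Oct1, and a no-primary control wouldn't reveal that binding. To pull the ratio from four down to three, an equal extra signal in both nuclei would have to reach half the dimmer nucleus's Oct1 signal. But Oct2 is mainly lymphoid, Oct4 belongs to pluripotent and germ cells, and Oct6 is chiefly found in neural tissue and stratified epithelia. I wouldn't expect enough of any of them in healthy colonic epithelium, even if the antibody could bind them.

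I also wonder about access, since 0.05% Tween 20 is a mild permeabiliser. However, freezing and sectioning have already disrupted membranes and cut many nuclei open. Incomplete labelling would only distort the ratio if it differed substantially between these two nuclei, and I see little reason for that at a comparable optical depth.

I therefore expect the nucleus with four times as much Oct1 to be roughly four times as bright after background subtraction. With TO-PRO outlining comparable planes through each nucleus, that holds for both mean and integrated intensity.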